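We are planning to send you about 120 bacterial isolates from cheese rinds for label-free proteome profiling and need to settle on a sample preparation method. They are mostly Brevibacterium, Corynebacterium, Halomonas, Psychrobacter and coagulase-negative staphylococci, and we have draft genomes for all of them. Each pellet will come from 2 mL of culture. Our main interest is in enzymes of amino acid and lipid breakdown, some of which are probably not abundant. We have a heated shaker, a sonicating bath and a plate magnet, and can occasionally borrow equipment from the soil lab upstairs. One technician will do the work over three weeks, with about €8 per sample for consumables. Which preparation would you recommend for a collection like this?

I would use bead beating in SDS followed by plate-based SP3. Your Brevibacterium, Corynebacterium and staphylococci are unlikely to open reliably in a sonicating bath, so ask the soil lab for their bead beater and treat every isolate alike.

- Wash pellets twice, using saline suited to the halophiles, and freeze them.
- Beat in 300 µL of 2% SDS, 100 mM Tris, pH 8, with 0.1 mm zirconia beads for five 45-second cycles. Heat at 95 °C for ten minutes, spin and assay by BCA.
- Reduce and alkylate 25 µg with 10 mM TCEP and 40 mM chloroacetamide.
- Bind to 250 µg of SP3 beads in 50% ethanol, wash three times in 80% ethanol, and digest overnight at 37 °C with trypsin at 1:50.

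This should fit €8 with bulk reagents. Pilot one isolate per genus in week one, then lyse everything during one loan and digest in randomised batches with a shared control. Request DIA, searched against each isolate's genome, to help detect scarce enzymes.

If no beater is available for the full set, TFA extraction (SPEED) is cheap and uses no mechanical disruption, but requires a fume hood. It can give far fewer peptides from Staphylococcus aureus despite complete killing and a normal protein yield. Your staphylococci may behave differently, so first compare it with bead beating on these and your other tough isolates, judging by peptide identifications.

Harvest at a matched growth phase, ideally in a cheese-like medium, because these catabolic enzymes may otherwise be barely expressed.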